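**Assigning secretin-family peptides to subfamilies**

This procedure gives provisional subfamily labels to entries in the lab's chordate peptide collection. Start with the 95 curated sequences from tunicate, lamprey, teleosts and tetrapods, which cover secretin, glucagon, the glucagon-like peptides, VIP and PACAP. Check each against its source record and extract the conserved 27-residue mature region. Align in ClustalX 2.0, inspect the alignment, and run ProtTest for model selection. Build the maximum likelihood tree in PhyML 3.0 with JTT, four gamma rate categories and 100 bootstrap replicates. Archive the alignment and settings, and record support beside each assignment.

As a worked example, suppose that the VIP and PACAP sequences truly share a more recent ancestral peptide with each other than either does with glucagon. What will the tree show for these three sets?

My first question is whether 27 residues hold enough signal for this particular split. Human VIP and PACAP match at about 19 of those positions, whereas either matches glucagon at only around a quarter of them. Both peptides are well conserved across vertebrates, and the region aligns with almost no gaps. That is a large contrast for so short an alignment.

I do wonder whether the grouping could depend on choosing JTT, maximum likelihood or amino acids. Such choices can rearrange branches supported by one or two sites, and this tree will have many of those, since 95 sequences far outnumber the columns. To pull VIP or PACAP towards glucagon, however, a different model would have to overturn a shared pattern at roughly ten positions. Reasonable models will not reweight the changes that drastically. Nucleotides would mainly add synonymous sites that are largely saturated at this depth, so I see no reason to prefer them. I expect these choices to affect fine branching and support values while leaving the main grouping intact.

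I also need to remember that PhyML returns an unrooted tree, which cannot by itself establish the order of ancestry. Here, though, secretin and the glucagon-like peptides provide other branches, so a split separating VIP and PACAP from the rest is informative. Reading it as a clade only requires the root to lie outside that pair, which is reasonable and sufficient for provisional labels.

I therefore expect the tree to show the true relationship, with VIP and PACAP grouped together and the glucagons lying apart, nearer the glucagon-like peptides. Bootstrap support for the pairing will probably be moderate to good. The order of species within each set will be poorly resolved, and VIP and PACAP may not form two perfectly tidy sister clusters, but the procedure is fit for the provisional assignments intended.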